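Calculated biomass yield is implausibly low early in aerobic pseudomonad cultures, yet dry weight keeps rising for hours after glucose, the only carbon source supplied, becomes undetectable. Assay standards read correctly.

Your cells are most likely oxidising glucose in the periplasm to gluconate and often 2-ketogluconate, which accumulate in the medium and feed later growth. A glucose assay counts that conversion as consumption, so early yield looks too low.

Check stored supernatants from around glucose exhaustion with an enzymatic gluconate kit. A pH dip followed by recovery is a quick clue, although strong buffering can hide it. For the full balance, measure both acids by HPLC against standards. Glucose and gluconate can overlap on common organic acid columns, so use UV at 210 nm alongside your glucose assay.

Next time, sample hourly through to stationary phase, filter immediately and freeze. Calculate yield on carbon actually consumed, subtracting the carbon in both acids from that in the glucose lost. If you cannot measure the acids, report the overall yield at the biomass plateau.

If the acids cannot account for the late growth, measure dissolved organic carbon to look for other excreted products, and wash the pellets well to exclude precipitated salts. Internal reserves can support further division, but cannot explain a substantial rise in total dry weight.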